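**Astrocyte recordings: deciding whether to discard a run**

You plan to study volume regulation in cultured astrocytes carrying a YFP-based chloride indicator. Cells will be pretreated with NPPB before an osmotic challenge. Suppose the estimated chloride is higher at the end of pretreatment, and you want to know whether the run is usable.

The estimate comes from YFP quenching, which either chloride or acid produces. NPPB raises this signal in cultured hippocampal neurons, where sparse recordings without pH measurement point to chloride. A real increase is possible in astrocytes, so discarding runs could hide it.

Repeat vehicle (at least 4 minutes) and NPPB (3–4 minutes) in 8 mM chloride: exchange NaCl and KCl for 147.5 mM sodium gluconate and 2.8 mM potassium gluconate, keeping 2 mM each of CaCl₂ and MgCl₂. Persistence warrants pH and optical checks. Keep the run meanwhile, and label its rise probably chloride if gluconate removes it.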